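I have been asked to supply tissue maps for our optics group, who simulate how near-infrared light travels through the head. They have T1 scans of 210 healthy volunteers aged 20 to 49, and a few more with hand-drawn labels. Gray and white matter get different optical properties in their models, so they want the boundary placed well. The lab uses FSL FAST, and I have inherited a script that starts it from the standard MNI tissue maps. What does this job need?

That script is my first problem. MNI priors can push FAST toward excess white matter and too little gray, even when they only start the fit. Averaging its outputs into our own priors would preserve some of that shared error, so I need a first pass with no priors at all.

I'll run that pass on bias-corrected, extracted brains in native space and inspect the partial volume maps. For each decade of age, I'll match gray matter intensities, align rigidly to MNI and average, then repeat nonlinear registration and averaging until the template settles. Carrying the partial volume maps through the final transforms and averaging by tissue gives me the priors.

Then I'll register each volunteer's decade priors to their scan and rerun FAST with `-A` for the maps, `-a` for the transform and `-P`. I mustn't drop `-P`, because it keeps the priors working in the final classification.

The evidence for this is limited, and a gain over prior-free segmentation is established only for gray matter. I'll check both tissues against our hand-labeled scans.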